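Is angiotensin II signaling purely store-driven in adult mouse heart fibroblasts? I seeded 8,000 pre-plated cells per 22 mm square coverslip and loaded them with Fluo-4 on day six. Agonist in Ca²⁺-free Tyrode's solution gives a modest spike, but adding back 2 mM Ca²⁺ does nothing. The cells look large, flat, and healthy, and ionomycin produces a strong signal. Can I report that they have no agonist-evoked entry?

That report could mistake a culture effect for normal fibroblast physiology. You seeded under 20 cells/mm², and such sparse cells become myofibroblast-like, with diminished release and sometimes undetectable entry. Repeat above roughly 300 cells/mm². Deposit 10 µL containing 10,000 pre-plated cells on a dry coverslip, keeping the bead within 6 mm. After one to two hours of humidified incubation, gently add 1–2 mL of medium. Record from the crowded center at the same culture age. The cutoff is not firmly established, so try a density series if entry remains absent.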